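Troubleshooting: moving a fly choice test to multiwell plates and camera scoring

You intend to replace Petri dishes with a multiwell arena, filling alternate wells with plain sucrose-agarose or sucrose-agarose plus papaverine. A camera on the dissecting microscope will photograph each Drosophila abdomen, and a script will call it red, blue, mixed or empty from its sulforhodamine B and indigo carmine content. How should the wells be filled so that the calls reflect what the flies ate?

Fill every papaverine well with red food and every plain well with blue, and measure dye preference in separate arenas containing only sucrose. Do not add a plate map with the dyes exchanged.

In fly choice assays read by gut color, indigo carmine appears to lose visibility over time when its food contains papaverine. Your arena uses the same food and label, and a script also needs visible blue to call a blue meal. If that signal fell below detection, the script would file papaverine-only feeders under empty and mixed feeders under plain food. Avoidance would read too high and participation too low, and averaging two equally used plate maps would retain half of the error.

1. Make all the food with 0.75% agarose and 200 mM sucrose.
2. Mix sulforhodamine B at 0.5 mg/mL and papaverine hydrochloride at 2 mM into the test food. Mix indigo carmine at 0.25 mg/mL into the alternative.
3. Fill the control arenas in the same pattern, leaving out papaverine. You need them because the fixed map confounds dye with food.
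4. Feed the flies for two hours in a dark 25°C incubator, freeze them, and image the dissected abdomens under constant lighting.
5. Have the script report (blue − red)/(blue + red + mixed) and the number of empty flies for each arena.
6. Use the camera to check the food as well. From a single blue batch, make droplets with and without your top papaverine dose, and image them fresh and after your normal storage and run time. Paler papaverine droplets show that your food is affected.

The droplet images cannot reveal loss inside a fly, so keep the single plate map even when the droplets match.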